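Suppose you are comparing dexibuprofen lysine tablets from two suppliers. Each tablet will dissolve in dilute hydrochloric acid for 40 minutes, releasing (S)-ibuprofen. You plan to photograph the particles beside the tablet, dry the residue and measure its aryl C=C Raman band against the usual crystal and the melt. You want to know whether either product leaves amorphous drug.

**1. Would a melt-like band position and round particles establish that a residue is amorphous?**

They would not. The usual crystal has its band at 1609 cm⁻¹, but another crystal form, found in dried precipitate, shares the melt's 1614 cm⁻¹. Separately, round, wet particles beside a dissolving tablet can contain crystals within about 20 minutes. These things happen with the sodium salt and could also happen with the lysine salt.

**2. What should you measure for each supplier?**

Collect wet aliquots at first clouding and at 40 minutes, keeping turbid liquid, halo and sediment apart. Compare full spectra, including 2850–3100 cm⁻¹, with salt, crystal and melt references. Rotate the same particles between crossed polarizers. Examine the dried residue as a sample in its own right.

**3. How do you reach a verdict?**

If a melt-like marker accompanies birefringence or extra or sharper peaks, discard the marker and confirm by powder diffraction. Credit a supplier with amorphous residue only for samples that match the melt everywhere and show no order.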